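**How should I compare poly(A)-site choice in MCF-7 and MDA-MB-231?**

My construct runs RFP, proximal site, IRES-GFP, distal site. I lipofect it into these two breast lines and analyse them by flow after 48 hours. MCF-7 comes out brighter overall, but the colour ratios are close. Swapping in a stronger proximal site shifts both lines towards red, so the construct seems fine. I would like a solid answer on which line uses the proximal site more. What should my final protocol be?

**Best answer:** Most people would first lower the DNA dose or gate on matched brightness. You cannot assume either will help. Transient transfection can make different lines read alike even when the reporter tracks site strength, and matching expression is not an established substitute for integration. Inserting the same reporter into the genome with piggyBac can recover the difference shown by native genes, so put your effort there.

**Build the constructs.** Keep your weaker proximal site ahead of a strong distal site, without extra spacing, or GFP may become too faint. Clone this between piggyBac repeats under doxycycline control, supplying rtTA and drug resistance. You also need a version with the proximal site deleted.

**Make stable pools.** Co-transfect with transposase three separate times for each construct and line. Leave the pools polyclonal so that insertion effects average out.

**Wait for the plasmid to go.** Allow around two weeks of selection and passaging. You are ready when a parallel transfection, given neither transposase nor selection, shows no fluorescence after induction.

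**Measure the ratio.** Sample a pilot between 24 and 72 hours to check that the ratio levels off. Then add doxycycline to both lines at once and read them, typically at 48 hours.

**Score each pool.** Among RFP-positive events, calculate median log2(RFP/GFP) minus that line's deletion-control value. The subtraction accounts for translation differences, which matter with an IRES. Higher means more proximal, and your n is three pools.

**Check against native genes.** This remedy has not been widely tested and its mechanism is unresolved. See whether 3′-end sequencing or a multigene RT-qPCR panel orders the lines the same way, and cover intronic sites, since 3′UTRs alone may show little contrast. For optional support, apply 0.1 to 10 µM JTE-607. The log ratio should drop more sharply in the line with greater processing activity.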